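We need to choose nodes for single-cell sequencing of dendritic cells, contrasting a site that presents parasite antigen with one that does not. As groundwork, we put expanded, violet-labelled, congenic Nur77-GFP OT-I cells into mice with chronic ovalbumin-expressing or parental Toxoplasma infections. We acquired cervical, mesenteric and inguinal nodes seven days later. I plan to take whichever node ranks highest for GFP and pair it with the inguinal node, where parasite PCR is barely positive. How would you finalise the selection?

First rescore every node by violet dye dilution against the same node in parental-infected mice. Day-seven GFP in expanded cells can be indistinguishable between infections even when division differs severalfold, so your ranking could reflect background.

Gate donors by their congenic marker and use host CD8 cells to define complete dye loss. For each sample, compute 100 × fully diluted donors / all donors. Subtract the parental mean from the ovalbumin mean for each node type, and look for a positive difference across repeats, with experiment as a block. GFP is only known to fail in a narrow setting, but use it only if it distinguishes your infections.

Next, drop the assumption that the inguinal node is negative. It can show as much dilution as cervical nodes despite scant parasite DNA, possibly because antigen remains from acute infection. Matching nodes from parental-infected mice provide a true ovalbumin-free comparison, although they may still present other parasite antigens.

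Before paying for sequencing, add an earlier harvest or block node egress after homing. Cells recovered from a node may have divided elsewhere.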